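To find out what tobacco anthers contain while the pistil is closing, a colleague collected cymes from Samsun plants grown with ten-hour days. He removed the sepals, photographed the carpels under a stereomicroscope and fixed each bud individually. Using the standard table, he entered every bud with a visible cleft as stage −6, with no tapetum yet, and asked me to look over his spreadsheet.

These entries probably deny a tapetum to anthers that already have one. The cleft lasts so long that, in short days, the inner tapetum can be present for some two days before it seals. Where tips nearly meet, I would expect an inner tapetum but no outer one. That expectation comes from sparse Xanthi evidence and needs testing in Samsun.

I advised him to replace his single stage column with separate columns for carpel fusion, sporogenous cells, inner tapetum and outer tapetum, all filled from sections of the same bud. He should accept fusion only where the two epidermises are no longer distinct. He also needs each pistil's length, read from sections when it is under 3 mm.

Plotting those columns against length will show the order of events in his plants. Buds that fit stage −6 by their carpels and −5 by their anthers must stay in the plot. If clefts occur both with and without a tapetum, he should stop using them to predict it.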